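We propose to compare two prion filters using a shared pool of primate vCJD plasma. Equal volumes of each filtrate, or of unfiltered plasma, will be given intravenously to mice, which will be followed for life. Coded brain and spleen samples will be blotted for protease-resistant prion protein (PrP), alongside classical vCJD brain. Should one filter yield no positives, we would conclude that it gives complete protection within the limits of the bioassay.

Reviewers commonly ask whether follow-up is long enough for low doses, and lifelong observation answers that.

My concern is that absence will be inferred from an assay checked against only the textbook form of its target. Such assays depend on a trait that other forms need not share. A genome search can find the ail gene in one Yersinia species yet miss it in carriers from another, probably because their copy differs too much from the reference.

The classical brain lane gives similar false comfort. It proves that the blot works, without showing that every infected mouse would produce a band. A filter that lets through atypical disease could score perfectly and be chosen over a better one.

The conclusion would therefore not follow. After intravenous vCJD plasma, abnormal PrP may be detectable only by cord immunohistochemistry, including in symptom-free mice beyond about 750 days. Sick mice may also have transmissible disease with no detectable abnormal PrP.

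Please add age-matched recipients of uninfected plasma, and record limb and tail weakness. Fix half the brain and three cord levels from every mouse for immunostaining and blind vacuolation scoring, keeping frozen pieces for bioassay. Give each filter's efficacy as one minus the ratio of filtered to unfiltered attack rates, with confidence intervals, separately for blot-positive, all infected, and infected plus suspected animals.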